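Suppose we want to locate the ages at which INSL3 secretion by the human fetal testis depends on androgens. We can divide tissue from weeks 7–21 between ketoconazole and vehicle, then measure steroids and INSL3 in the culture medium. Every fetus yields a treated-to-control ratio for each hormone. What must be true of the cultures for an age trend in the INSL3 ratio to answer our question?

Start with a simplified picture in which testosterone output is the smaller of precursor supply and enzyme capacity. Ketoconazole reduces capacity, and output falls if capacity becomes limiting. Stimulation by hCG can raise both quantities. If it lifts the remaining capacity enough, treated output approaches control output. Thus hCG need not cancel from the ratio merely because both arms receive it, and INSL3 could stay level because no deficiency arose.

A usable ratio also needs a measurable denominator. Basal secretion accumulated over 14 days provides one, even in second-trimester tissue. It follows that hCG belongs outside the main comparison.

1. Supplement MEMα with 10% fetal bovine serum, glutamine and pyruvate (2 mM each), and insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin (1× each). Exclude hCG and LH.
2. Because fetuses differ, assign each to both vehicle and 1 µM ketoconazole, with 0.1% DMSO throughout. Test responsiveness separately with 1 IU/mL hCG.
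3. Grow 1 mm³ pieces in 40 µL hanging drops, renewed fully every 48 hours. Combining each piece's seven collections gains volume but sacrifices timing.
4. Obtain testosterone and androstenedione by LC-MS/MS. For treated value T and same-fetus vehicle mean V, percentage suppression is 100 × (1 − T/V). Apply paired tests by age group.
5. Require suppression at every age. Where it is slight, titrate the drug while monitoring cords, cleaved PARP and BrdU, as 10 µM may damage structure.
6. Compare secreted INSL3, plus AMH and inhibin B, since staining may look unaffected. Use 1 µM flutamide to check androgen specificity.

Older tissue is suppressed only about half as strongly, so unchanged INSL3 there cannot prove that sensitivity has ended.

This mechanism is plausible but unproven, and laboratories' findings are mixed. Test it by estimating suppression with and without hCG, especially before attempting longer or serum-free cultures.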